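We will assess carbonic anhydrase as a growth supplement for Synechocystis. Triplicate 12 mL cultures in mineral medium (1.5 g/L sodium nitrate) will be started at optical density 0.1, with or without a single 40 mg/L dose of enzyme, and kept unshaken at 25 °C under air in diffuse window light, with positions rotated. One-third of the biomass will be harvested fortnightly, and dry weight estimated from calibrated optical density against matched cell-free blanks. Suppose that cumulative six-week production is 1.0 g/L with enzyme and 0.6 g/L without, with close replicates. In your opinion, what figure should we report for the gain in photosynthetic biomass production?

Estimating dry weight from optical density works best for dispersed cells of fairly constant size, in a liquid that contributes little turbidity. Synechocystis is a small unicellular organism that fits those conditions well, provided settled cultures are resuspended and read within the linear range. Dissolved enzyme scatters very little light, and the matched blanks cover its contribution. Pigment content can shift with carbon supply, but this matters little at the usual 730 to 750 nm. Optical density per gram would have to rise by about two-thirds to create the whole difference, which is implausible for ordinary changes in these cells.

Treating the extra biomass as photosynthetic also assumes that the supplement is not an important food source. A 40 mg/L dose of protein contains roughly 20 mg/L of carbon and 6 mg/L of nitrogen. The nitrate already supplies about 250 mg/L of nitrogen, enough for roughly 2.5 g/L of biomass, so the added nitrogen relieves no shortage. Since biomass is about half carbon, even complete assimilation of the protein would yield only about 0.04 g/L. That is a tenth of the observed 0.4 g/L difference, and the dose is never replenished. Actual use is probably lower, because intact protein is not readily taken up. Unshaken cultures under air are also likely to be short of carbon, making improved CO2 capture a reasonable explanation.

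The figure to report is a gain of about 67%, or 0.4 g/L over six weeks (1.0 versus 0.6 g/L), in dry biomass estimated from optical density under these culture conditions. Even subtracting the maximum contribution from protein carbon would leave a gain of about 60%, so no nutritional correction is warranted.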